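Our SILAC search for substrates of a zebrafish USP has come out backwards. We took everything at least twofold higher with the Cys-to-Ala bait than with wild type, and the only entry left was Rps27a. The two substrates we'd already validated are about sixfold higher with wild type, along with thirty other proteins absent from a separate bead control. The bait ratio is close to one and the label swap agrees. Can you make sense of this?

My best bet is that your mutant is clogged with ubiquitin. Rps27a is a ubiquitin-ribosomal protein fusion, so search engines often assign ubiquitin peptides to it. Changing the catalytic cysteine to alanine can greatly increase a USP's affinity for free ubiquitin, which then occupies the site that ubiquitylated substrates need. Your bait ratio and label swap argue against unequal recovery or a labelling mix-up.

First check whether the Rps27a peptides all fall within residues 1 to 76, the ubiquitin portion. Then blot both pulldowns for ubiquitin on a gel that resolves small proteins. A strong band near 8.5 kDa with the mutant supports this explanation, while a ladder suggests trapped chains. If there is no excess ubiquitin, check the mutant's folding and localisation.

Your experiment has probably worked. The thirty proteins that behave like your validated substrates are your candidates, although some will simply be binding partners. Rank them by ratio and peptide count, then test the best five to ten by denaturing ubiquitin pulldown, looking for increased ubiquitylation when the enzyme is lost.

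For an inactive control, try Cys-to-Arg, which obstructs ubiquitin binding, but don't expect it to trap. Cys-to-Ser may trap better, provided it recovers your two known substrates in a pilot blot. If the candidates disappoint, move to diGly profiling of knockout against control.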